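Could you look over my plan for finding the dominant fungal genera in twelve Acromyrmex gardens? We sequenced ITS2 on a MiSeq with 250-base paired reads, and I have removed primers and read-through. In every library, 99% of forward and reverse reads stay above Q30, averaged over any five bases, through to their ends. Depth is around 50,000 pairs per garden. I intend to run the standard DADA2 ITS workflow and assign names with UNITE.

Your reads hold their quality to the end, in both directions and in every library, so the standard workflow suits them.

ITS2 profiles can go badly wrong when reads from particular taxa deteriorate partway along. Those pairs fail filtering or merging, and even a dominant genus can disappear unless each read is first trimmed with a sliding quality window. An abundant genus affected in that way would leave many poor tails in the gardens it occupied. Your libraries have almost none, so extra trimming has practically nothing to rescue.

Go ahead with filterAndTrim using truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Leaving truncLen at zero accommodates the natural length variation of ITS2. Then learn error rates, denoise, merge, remove chimeras and assign taxonomy against UNITE. Make the usual table of reads surviving each stage, and look into any garden with unusually large losses. Finally, sum the counts by genus and rank them within each garden, reporting them as shares of reads, since ITS copy numbers differ among fungi.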